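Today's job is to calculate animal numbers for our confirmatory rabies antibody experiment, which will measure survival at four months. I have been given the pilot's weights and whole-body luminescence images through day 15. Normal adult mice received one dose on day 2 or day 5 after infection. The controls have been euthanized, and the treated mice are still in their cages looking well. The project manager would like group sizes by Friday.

The calculation depends on expected four-month survival, which I do not yet know. Entering today's healthy fraction could leave the experiment badly underpowered. Clear scans and outlasting controls are also what I would see if the antibody had merely delayed rabies, as it can in immunocompetent mice. Virus may resurge two to three weeks after treatment, and mice can die beyond two months after infection.

I will ask to keep the pilot running to four months, imaging the inoculation site, spine and brain, then checking survivors by quantitative RT-PCR. Friday's answer will be a provisional table of group sizes for low, middling and high survival, with power calculated for Fisher's exact test. Once the pilot ends, I will choose a row using the cautious end of its survival confidence interval.

Each dosing day needs its own estimate. Day 2 will probably do better, but labs disagree and the order may occasionally reverse. I need to verify both that ranking and the extent of late relapse in our model.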